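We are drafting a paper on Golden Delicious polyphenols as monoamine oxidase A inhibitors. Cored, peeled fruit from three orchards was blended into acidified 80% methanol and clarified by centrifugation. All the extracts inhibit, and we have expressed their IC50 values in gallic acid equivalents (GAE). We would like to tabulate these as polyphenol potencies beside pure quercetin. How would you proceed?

I recommend tabulating polyphenol potencies only for fractions you have shown to be free of protein. Clarified apple extracts can carry substantial thaumatin-like protein, and the protein fraction is itself a monoamine oxidase A inhibitor. A crude IC50 in GAE silently assigns that activity to phenolics. If you relabel the values as whole-extract activity, no separation is needed.

To keep the polyphenol claim, begin with a Coomassie-stained, reducing 15% SDS-PAGE gel. Give each orchard a lane representing 20–35 mg of flesh, and reserve one for sample buffer alone. The protein migrates at about 33 kDa despite a predicted mass near 26 kDa, and mass spectrometry can establish its identity. Take Bradford and Folin–Ciocalteu readings too, judging the former against staining intensity because of polyphenol interference.

Then fractionate under non-denaturing conditions. A 120 mL Superdex 75 column works with a 1 mL load, a flow of 1 mL/min and detection at 280 nm, using 20 mM Tris-HCl, pH 7.8, containing 100 mM NaCl. Expect protein at about 0.6 column volumes and polyphenols at about 0.9 and 1.3. They adsorb to the resin, so ending at one volume loses material. Strip off the remainder with 1 mL of 1 M NaOH, neutralising promptly to preserve it. Ultrafiltration is an alternative if you validate protein removal and phenolic recovery.

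Rerun the gel to make sure the polyphenol pools are clean, and determine their GAE afresh. Test them alongside the protein and unfractionated extract, with blanks matched to each buffer. The pools' values in GAE belong beside quercetin, while the protein gets its own row in protein units.

You can approximate its contribution as crude IC50 × (mol protein/mol GAE) ÷ protein IC50, but do not adjust your table with it, since additivity may fail. Acknowledge that protein-bound polyphenols remain possible contributors. Support so far is limited to one cultivar in vitro, so let your own fractions decide.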